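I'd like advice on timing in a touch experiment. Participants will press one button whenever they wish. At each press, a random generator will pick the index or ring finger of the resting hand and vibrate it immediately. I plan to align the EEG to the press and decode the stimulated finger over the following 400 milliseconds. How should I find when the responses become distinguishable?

Aligning to a self-timed action can mislead when accuracy before it is read as a forecast, since even a slow random walk with no predictive information can show an early rise. Your finger is drawn at the press, and you are asking about the response that follows, so alignment is appropriate.

Go ahead as planned. Train at each latency, score held-out blocks, and test against shuffled finger labels, correcting for the number of latencies. Report the first reliable latency as the time when the two responses become detectably different.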